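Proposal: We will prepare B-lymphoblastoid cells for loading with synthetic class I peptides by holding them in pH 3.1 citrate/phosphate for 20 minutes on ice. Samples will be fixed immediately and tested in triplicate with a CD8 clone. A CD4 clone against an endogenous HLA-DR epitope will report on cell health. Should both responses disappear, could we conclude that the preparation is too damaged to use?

Review: The health control is something expected to withstand the treatment. Such expectations hold only for the conditions under which they were formed. Under other conditions the control may itself respond, and a successful treatment then looks like general damage.

Class II owes its reputation for acid resistance partly to washes of one to three minutes. Your exposure is much longer, so the CD4 response will probably vanish even from healthy cells, and you would discard a usable preparation.

Twenty minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, can abolish recognition of both classes while leaving these cells able to present again. Why it succeeds where brief washes fail is unsettled. Please drop class II as a resistant control. Neutralise with excess complete medium, wash several times, and assess viability directly. Pulse some stripped cells with peptide to confirm that they can stimulate the clones. Then reculture another portion for several days beside unstripped cells, fixing samples as you go, to check that the DR epitope returns.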